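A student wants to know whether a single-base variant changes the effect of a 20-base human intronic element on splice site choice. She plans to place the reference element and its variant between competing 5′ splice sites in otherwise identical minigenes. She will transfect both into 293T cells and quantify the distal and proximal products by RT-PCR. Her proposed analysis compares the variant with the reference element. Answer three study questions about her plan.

**1. When does relying on one comparison insert mislead in this assay?**

It can mislead when that insert stands for "no effect" and other sequences are called active or inactive against it. Short control inserts disagree with one another in 293T minigenes, and even a published control can suppress the intron-proximal 5′ site. A real suppressor may then appear inactive, while an inert insert appears to be an enhancer. For calls of that kind, a workable default is six to nine screened controls, with candidates judged against their average, their spread and the most suppressive one.

**2. Does that concern apply to her experiment?**

No. She is asking what changing one base does, so the unmutated element is exactly the right comparator. It does not have to be neutral. Whatever effect it already has is the starting point from which she wants to measure a change. Unrelated inserts would differ at many positions and would not help to isolate the contribution of that base.

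**3. How should she perform and interpret the comparison?**

She should first sequence both plasmids to confirm that they differ only at the intended position. Next, she should transfect them side by side in triplicate, harvest them together, and amplify the products under identical conditions. For each replicate, she calculates distal use as distal / (distal + proximal). She then subtracts the reference mean from the variant mean, compares the two sets of replicates by t test, and reports the difference with its confidence interval.

A clear increase means that the variant shifts splicing toward the distal site relative to the reference, and a clear decrease means the reverse. If there is no clear difference, the interval shows how large a change remains compatible with her data. Her conclusion should describe the substitution's effect in this reporter. She should proceed with the two constructs as planned.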